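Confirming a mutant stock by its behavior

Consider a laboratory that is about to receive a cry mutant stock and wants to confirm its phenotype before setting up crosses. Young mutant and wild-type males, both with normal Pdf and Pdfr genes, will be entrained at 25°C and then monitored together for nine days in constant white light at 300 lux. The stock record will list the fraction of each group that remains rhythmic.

One light level is sufficient for this task. Constant light normally makes wild-type flies arrhythmic, whereas flies lacking CRY continue to show daily rhythms, and that contrast is all the stock record requires.

Several intensities are needed for a different question, namely how activity phase changes when cry mutants also lose PDF signaling. The peak of such double mutants moves by hours with brightness, so a delay measured under one lamp may shrink or even reverse under another. Here PDF signaling is intact in both groups, and no peak times are being compared.

The standard procedure therefore applies. Load about 30 males of each genotype, entrain them for five or six days in 12:12 light-dark, and switch to constant light as planned. Exclude dead flies, compute a periodogram for each survivor over days three to nine, and apply the same rhythmicity criterion to both groups. If most mutants remain rhythmic while most wild-type flies do not, record the stock as showing the expected phenotype and proceed with the crosses.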